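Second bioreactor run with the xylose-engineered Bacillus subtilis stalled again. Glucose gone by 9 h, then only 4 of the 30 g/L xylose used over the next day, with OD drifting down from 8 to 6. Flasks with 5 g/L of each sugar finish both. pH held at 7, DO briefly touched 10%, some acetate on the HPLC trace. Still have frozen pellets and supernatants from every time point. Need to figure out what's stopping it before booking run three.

My best bet is that growth on glucose exhausts nitrogen or another nutrient, which the low-sugar flasks never do. Next come a failed switch, with cells starving before xylose uptake is induced, then acetate or xylose inhibition.

I'll assay ammonium, phosphate and acetate in the supernatants around 9 h. Then I'll inoculate filtered stalled supernatant with xylose-grown cells, alone or with nitrogen, phosphate or magnesium plus trace metals, alongside fresh 30 g/L xylose medium with and without matched acetate.

If a supplement rescues growth, I'll increase it. If unsupplemented supernatant works, I'll check the pellets for xylA and transporter expression, cassette loss and spores, and bridge the switch with a slow glucose feed. Acetate inhibition means less glucose and DO above 30%, while xylose inhibition means feeding it gradually.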